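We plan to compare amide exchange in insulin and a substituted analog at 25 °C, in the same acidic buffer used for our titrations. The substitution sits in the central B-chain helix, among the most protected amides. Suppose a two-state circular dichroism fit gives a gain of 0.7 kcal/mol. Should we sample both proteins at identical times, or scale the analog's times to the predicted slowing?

Best answer: Scaling means relying on a model whose form was assumed, and fitted numbers can conceal processes left out. In microbial nitrogen studies, supposedly constant isotope effects can vary with the labelled water used, probably because they take in unmodelled oxygen exchange.

Insulin's version arises when a change steadies a labile helix outside the core. That local benefit is probably counted as global, and core amides slow far less than forecast.

Your substitution is in a stable helix, within the very structure whose opening the slowest amides report. For such sites, the two methods reportedly agree, so scale the times. At 25 °C, exp(0.7/0.59) is about 3.3. Multiply each parent time by that, so that both decays are equally well covered.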